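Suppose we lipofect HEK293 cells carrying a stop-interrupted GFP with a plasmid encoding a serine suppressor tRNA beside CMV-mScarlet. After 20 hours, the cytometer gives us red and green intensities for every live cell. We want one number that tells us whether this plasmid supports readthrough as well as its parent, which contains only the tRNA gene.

Let d be the fraction of live cells transfected, and p their probability of detectable readthrough. Ignoring background, the green fraction is f = dp. Red counts estimate d, and green-cell brightness describes only successes, so both can hold steady while p collapses.

A neighboring strong Pol II cassette, tandem or convergent, can do just this to Pol III activity, lowering f severalfold to under 0.02. Therefore calculate f(combined)/f(parent) at matched copy numbers and DNA mass. With equal delivery, d cancels, leaving the relative probability of readthrough. Measure this ratio yourself, since its generality is uncertain. If it is low, supply mScarlet separately and recheck.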